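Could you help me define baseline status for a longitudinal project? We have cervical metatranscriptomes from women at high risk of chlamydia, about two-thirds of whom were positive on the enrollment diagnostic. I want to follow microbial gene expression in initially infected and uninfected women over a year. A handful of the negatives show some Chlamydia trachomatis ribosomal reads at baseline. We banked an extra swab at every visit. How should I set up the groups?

Most people would first raise the read threshold until those negatives looked clean, trusting the diagnostic's superior detection limit. Yet a swab can miss an infection, however good the assay. With your prevalence and 95% sensitivity, roughly one negative in eleven is infected, so your handful could be largely real.

Keep the reads. Extract their banked baseline swabs separately, run chlamydia-specific qPCR in replicate, and count confirmed women as infected at enrollment. Support for this is still limited, so test blanks and read-free negatives alongside them. Comparable positivity there would undercut the confirmation.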